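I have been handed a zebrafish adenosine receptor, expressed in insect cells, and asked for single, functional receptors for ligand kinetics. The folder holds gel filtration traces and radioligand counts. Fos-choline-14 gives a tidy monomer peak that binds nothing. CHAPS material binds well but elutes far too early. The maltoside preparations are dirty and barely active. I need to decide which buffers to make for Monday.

Each of the first two detergents supplies half of what I need, so I will combine them. My instinct is to use mostly CHAPS and taper off the Fos-choline, but that invites the oligomers back. Fos-choline-14 has to stay at least equal to CHAPS by weight. Since it provides the micelles, CHAPS can protect binding from well below its own critical micelle concentration of roughly 0.5%.

My base will be 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent weight. I will extract at 2 mg/mL protein with 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF for five minutes at room temperature, then spin at 100,000 × g for 45 minutes. Both columns get 0.1% of each detergent.

These amounts come from melatonin receptor MT1 made in yeast, so I must check binding in my own monomer fractions. If it is weak, I will vary only CHAPS and keep the lowest level that works.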